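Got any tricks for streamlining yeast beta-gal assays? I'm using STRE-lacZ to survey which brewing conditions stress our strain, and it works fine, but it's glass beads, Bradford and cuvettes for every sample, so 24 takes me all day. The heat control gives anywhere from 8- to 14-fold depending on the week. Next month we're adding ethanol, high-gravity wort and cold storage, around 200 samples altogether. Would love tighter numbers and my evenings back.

Switch to permeabilized cells in 96-well plates and normalize to OD600, which eliminates beads, Bradford and cuvettes.

1. Pellet and wash samples to remove wort color, then freeze at -80 for batching.
2. Resuspend in Z buffer and read OD600, deflocculating beforehand with an EDTA wash if needed.
3. Permeabilize with Y-PER, or SDS and chloroform in polypropylene.
4. Add ONPG to about 1 mg/mL, read A420 every minute for 30 minutes at 30°C, and divide the linear slope by OD600.

Your weekly swing may come from the baseline, since STRE activity climbs as glucose falls, so fix the starting and harvest densities. Put aliquots of one frozen heat-shocked batch on every plate, and compare a dozen samples with your old method first. Cold and high ethanol suppress translation, so check negatives there by qPCR.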